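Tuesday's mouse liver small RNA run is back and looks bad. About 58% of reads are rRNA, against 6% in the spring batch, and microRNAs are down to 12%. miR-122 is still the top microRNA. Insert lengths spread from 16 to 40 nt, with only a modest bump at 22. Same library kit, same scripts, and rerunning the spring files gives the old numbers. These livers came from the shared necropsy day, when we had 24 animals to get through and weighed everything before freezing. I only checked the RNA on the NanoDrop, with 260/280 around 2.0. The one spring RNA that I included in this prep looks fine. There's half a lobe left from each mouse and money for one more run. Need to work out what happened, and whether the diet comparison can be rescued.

My best bet is degradation while the livers waited to be frozen, since the good spring RNA clears the library prep. Extraction damage comes second.

1. I'll run both batches on a Bioanalyzer and compare integrity with necropsy order and diet.
2. I'll re-extract a few early and late livers alongside a well-preserved control, homogenising frozen chips straight into TRIzol.
3. If the new RNA reaches about RIN 7, I'll re-extract everything and resequence. If only the control does, I'll save the run for new livers, frozen immediately.

Meanwhile, large diet effects may be recoverable by normalising within microRNA counts and including degradation as a covariate, then confirming by qPCR. If the diets were dissected one after the other, I may be unable to separate diet from damage.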